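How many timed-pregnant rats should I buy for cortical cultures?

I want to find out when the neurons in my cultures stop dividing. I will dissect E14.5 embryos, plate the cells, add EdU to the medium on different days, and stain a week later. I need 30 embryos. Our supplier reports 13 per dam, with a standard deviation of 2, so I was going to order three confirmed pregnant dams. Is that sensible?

Your EdU goes into the medium after dissection, so it cannot affect how many embryos you collect. Litter size becomes a concern when a pregnant rat is injected with more than about 25 mg/kg and carries to term, in which case you would lower the dose before buying extra animals. Your dams are untreated, so the supplier's figures apply. Allowing for normal variation, three give you roughly 95% assurance of 3 × 13 − 1.645 × 2 × √3, or about 33 embryos. Go ahead and order three.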